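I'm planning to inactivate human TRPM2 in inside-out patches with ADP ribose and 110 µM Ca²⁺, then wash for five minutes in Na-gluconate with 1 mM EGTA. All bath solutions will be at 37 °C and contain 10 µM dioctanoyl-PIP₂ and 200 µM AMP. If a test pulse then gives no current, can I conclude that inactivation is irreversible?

Most people would worry about rundown from PIP₂ loss, but you're supplying that lipid throughout. I'd look instead at the assumption that washing leaves a binding site empty. Where binding is very tight, background ligand can hold a protein in its treated state, so changing the dose seems to do nothing. Some recombinant solute binding proteins show no thermal stabilisation by their true ligand until extensively dialysed, probably because the host has already filled them.

Your wash supplies about 1 nM Ca²⁺, and a state favoured by Ca²⁺ must bind it more tightly than the state it replaces. You could therefore mistake continued occupancy for permanent loss.

So no, you couldn't. Inactivated human TRPM2 appears to trap Ca²⁺ at 1 nM, yet recovers partly at low picomolar levels. Follow the EGTA wash with five minutes in 10 mM CDTA, pH 7.1, on the same patch, with no Mg²⁺ or ADP ribose. Probe for 1–2 s after each. Current returning only after CDTA would show reversibility and support trapping, though not prove it, because CDTA might also remove structural metals.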